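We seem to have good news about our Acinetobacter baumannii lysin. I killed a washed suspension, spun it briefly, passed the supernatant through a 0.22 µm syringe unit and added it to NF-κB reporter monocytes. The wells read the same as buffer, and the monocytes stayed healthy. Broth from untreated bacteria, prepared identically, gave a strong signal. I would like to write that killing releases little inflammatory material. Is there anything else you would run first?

Flat readings like these can arise when a filter removes the stimulus, possibly as lysin-bound aggregates. Untreated broth contains no lysin, so its activity cannot exclude this.

Repeat with unfiltered supernatant and whole lysate, keeping a matched filtrate only for comparison. Confirm killing by plating 100 µL of each with residual lysin neutralized, and require no colonies after overnight incubation at 37°C. Strengthen the treatment if any appear. Then assay the fractions together, and rely on the unfiltered material if filtering lowers the response. Evidence across lysins is thin, so yours needs this check.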